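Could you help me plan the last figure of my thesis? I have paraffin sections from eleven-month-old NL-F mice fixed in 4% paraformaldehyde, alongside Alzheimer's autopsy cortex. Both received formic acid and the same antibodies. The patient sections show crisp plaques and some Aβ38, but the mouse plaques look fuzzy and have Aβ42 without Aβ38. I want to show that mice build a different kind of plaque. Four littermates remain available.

Use those littermates to test fixation before claiming a species difference. Paraformaldehyde followed by formic acid can blur knock-in plaques and leave Aβ38 undetectable, although human plaques tolerate similar handling.

After saline perfusion, immerse one hemisphere in Bouin's fluid for a day and the other in paraformaldehyde. Embed both, treat sections with 98% formic acid for four minutes, and image N-terminal Aβ, Aβ38 and Aβ42 under identical settings. Base the figure on the Bouin's tissue. If edges sharpen or Aβ38 appears there, your original contrast cannot be attributed to species.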